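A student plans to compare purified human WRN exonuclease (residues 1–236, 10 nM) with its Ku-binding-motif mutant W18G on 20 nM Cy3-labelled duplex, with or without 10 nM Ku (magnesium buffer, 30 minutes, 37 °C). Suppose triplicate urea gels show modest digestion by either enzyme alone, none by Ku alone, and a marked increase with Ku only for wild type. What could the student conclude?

The gel reports shortening of the labelled strand, and the informative comparison is how much Ku increases digestion over each enzyme's own baseline. Ku alone gives no digestion, so a nuclease contaminating the Ku preparation is a poor explanation for the increase. Such a contaminant would also have appeared in the reaction containing Ku and W18G.

One possible concern is that W18G damages the exonuclease, so that a poor enzyme is mistaken for one that cannot respond to Ku. To conceal a marked stimulation, the defect would have to be substantial, and it should then show up without Ku. Instead, both proteins give modest digestion at the same concentration. That is a useful range, because the mutant is measurably active and plenty of substrate remains to reveal an increase. Residue 18 also lies in the short N-terminal segment ahead of the folded nuclease domain. Catalytic damage therefore does not explain the pattern.

Another possibility is that Ku stimulates digestion simply by changing how the DNA end is presented. However, two enzymes with the same catalytic domain and similar basal activity should both benefit from a more accessible substrate. Since only wild type responds, any such effect is insufficient without the motif.

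The student can conclude that Ku stimulates the WRN 1–236 exonuclease, and that this stimulation depends on an intact N-terminal Ku-binding motif, with W18G disrupting the response while leaving basal activity largely intact. The rest of WRN, including its helicase domain and C-terminal region, is not required for stimulation under these conditions. The likeliest explanation is that Ku recruits or retains the enzyme at DNA ends through the motif, although these gels do not measure binding directly or distinguish recruitment from increased processivity.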